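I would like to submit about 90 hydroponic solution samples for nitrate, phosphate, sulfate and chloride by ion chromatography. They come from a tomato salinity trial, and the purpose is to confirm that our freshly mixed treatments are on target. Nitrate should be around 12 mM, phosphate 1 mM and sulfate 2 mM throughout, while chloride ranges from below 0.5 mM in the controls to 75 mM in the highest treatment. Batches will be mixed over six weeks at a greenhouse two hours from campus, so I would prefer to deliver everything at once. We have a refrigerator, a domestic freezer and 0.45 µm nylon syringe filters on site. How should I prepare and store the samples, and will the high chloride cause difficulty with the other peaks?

Filter and freeze the samples, and a single delivery will be fine. All four anions should keep well for six weeks in frozen, freshly mixed solution, and the chloride is manageable by dilution.

Once each batch is thoroughly mixed, pass it through your nylon filter, discard the first 3 to 5 mL and collect about 10 mL in a 15 mL polypropylene tube. Freeze it upright that day, along with a spare. Do not acidify, since the common acids add the very ions you are measuring. Include your source water and a filtered deionized water blank, and transport everything on ice packs. Samples must be thawed completely and shaken, because salts segregate during freezing.

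A 50-fold dilution is a good starting point, giving about 15 mg/L nitrate, 1.9 mg/L phosphate, 3.8 mg/L sulfate and up to 53 mg/L chloride. A standard anion column normally separates these comfortably, as chloride is only about six times nitrate on a molar basis. Control chloride will be below 0.4 mg/L, so request an additional 10-fold dilution if you need an exact value, or if phosphate proves too weak.

Submit the samples undiluted with their expected concentrations, so controls can run first to limit carryover. Also check each batch's conductivity at mixing, which will catch a salt dosing error while you can still correct it.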